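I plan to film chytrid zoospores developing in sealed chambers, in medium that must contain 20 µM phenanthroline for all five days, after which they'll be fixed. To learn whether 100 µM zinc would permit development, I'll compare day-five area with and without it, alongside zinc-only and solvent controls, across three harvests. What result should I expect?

**Best answer:** Many would worry that zinc itself inhibits growth, but your zinc-only control will expose that.

Expect that you may see little growth in either chelator group. Even a fivefold excess of zinc can fail to restore it, although species may differ.

This resembles a familiar trap, in which a measurement needs more than the property being sought. Metal can keep spores alive but arrested, and an area reading misses that protection until they have spent about four days in plain medium.

Your spores might well survive in that way, but they will be fixed without ever leaving the chelator. An arrested spore gives you no more development to film than a dead one. Keep your design, subtract chelator-only area from combined area on day five, and adopt zinc if it yields developing sporangia by then.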